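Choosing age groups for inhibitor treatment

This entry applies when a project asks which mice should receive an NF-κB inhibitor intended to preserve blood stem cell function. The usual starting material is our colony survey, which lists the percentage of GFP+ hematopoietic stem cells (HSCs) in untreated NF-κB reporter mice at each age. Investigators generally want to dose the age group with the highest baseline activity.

1. Rank ages by endogenous readouts in fresh cells: phospho-p65 in pooled stem and progenitor cells, and HSC Il6 mRNA, IL-6R and TLR4. GFP percentages can reverse the ranking, possibly because faint activity escapes detection and strongly activated old HSCs differentiate away.
2. Compare GFP after eight hours with and without LPS plus Pam3CSK4, because a silenced reporter also reads low.
3. Replate sorted GFP+ and GFP− HSCs, because a larger GFP+ disadvantage with age supports their loss.
4. If rankings conflict, dose according to step 1. Check each line, since the reversal is documented in only one.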